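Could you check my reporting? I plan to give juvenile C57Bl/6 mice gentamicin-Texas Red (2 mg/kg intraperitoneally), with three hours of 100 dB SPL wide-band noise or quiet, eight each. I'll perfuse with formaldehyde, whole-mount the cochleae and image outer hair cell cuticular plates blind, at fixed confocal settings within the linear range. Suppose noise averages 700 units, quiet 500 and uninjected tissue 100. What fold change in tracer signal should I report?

The uninjected tissue gives 100 units without any tracer, so that represents autofluorescence and detector offset, and it should come off both groups. This leaves 600 units of tracer signal with noise and 400 in quiet. Dividing the raw readings would give 1.4, which understates the change because the background is included in both. Fixed settings within the linear range make the subtraction and ratio valid.

One might ask whether three hours at this dose could saturate delivery to the hair cells and mask an effect of sound. That would require both groups to be near a common ceiling, yet your noise group sits well above the quiet group, and 2 mg/kg is a low dose by mouse aminoglycoside standards. Partial saturation would tend to narrow the gap, and it would not alter the fold change in signal you measured at this dose and time.

For the uncertainty, average the cells within each mouse, comparing matching cochlear regions, and use the eight mice per group as your replicates. Give a confidence interval for the ratio from those animal-level values, and state that the uninjected background was subtracted.

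The calculation is (700 − 100)/(500 − 100), so report a 1.5-fold, or 50%, increase in background-corrected gentamicin-Texas Red fluorescence at the outer hair cell cuticular plate after three hours of noise compared with quiet.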